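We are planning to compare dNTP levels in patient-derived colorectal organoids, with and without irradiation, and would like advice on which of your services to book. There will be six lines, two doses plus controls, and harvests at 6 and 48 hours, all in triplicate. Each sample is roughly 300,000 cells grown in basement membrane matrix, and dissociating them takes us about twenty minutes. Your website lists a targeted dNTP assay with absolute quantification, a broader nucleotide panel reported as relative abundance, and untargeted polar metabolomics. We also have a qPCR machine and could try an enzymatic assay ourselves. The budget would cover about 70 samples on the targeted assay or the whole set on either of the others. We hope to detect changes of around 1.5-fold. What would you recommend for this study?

Book the targeted assay. dNTPs are scarce in 300,000 cells, so the broader services are unlikely to resolve 1.5-fold changes reliably.

Your design needs 108 samples. Pooling each triplicate gives 36 stronger samples, and an independent repeat brings that to 72, with lines as your biological replicates. Pilot a few first, including a matrix-only blank, to check signal and precision. If that exceeds the budget, drop one dose, leaving 48.

Skip dissociation, because pools shift within minutes. Rinse quickly, extract directly in cold 80% methanol and normalize to pellet DNA, since matrix confounds protein assays. Measure EdU in sister wells, as irradiation changes the S-phase fraction. Dead cells can retain DNA but lose nucleotides, mimicking depletion. This varies, so check viability in those wells too, and compare amounts per intact cell if it falls.

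The enzymatic assay is a reasonable fallback for extra conditions, once checked against the targeted results.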